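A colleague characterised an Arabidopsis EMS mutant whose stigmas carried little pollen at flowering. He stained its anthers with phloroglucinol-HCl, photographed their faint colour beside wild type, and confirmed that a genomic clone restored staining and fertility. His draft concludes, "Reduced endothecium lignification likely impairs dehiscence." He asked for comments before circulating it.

Even "likely" goes too far, because he examined neither opening nor contents. This reagent mostly reveals coniferaldehyde residues, and barely stained anthers may still show lignin autofluorescence and dehisce normally around aborted pollen. His clone could be repairing two separate defects. He should section stages 11 to 13, apply Alexander stain to undisrupted anthers and compare autofluorescence, with wild-type controls and three biological replicates. His dehiscence claim requires pollen inside anthers that open late or never. Meanwhile, he can write, "Reduced staining suggests altered lignin content or composition. The cause of low pollen release is undetermined."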